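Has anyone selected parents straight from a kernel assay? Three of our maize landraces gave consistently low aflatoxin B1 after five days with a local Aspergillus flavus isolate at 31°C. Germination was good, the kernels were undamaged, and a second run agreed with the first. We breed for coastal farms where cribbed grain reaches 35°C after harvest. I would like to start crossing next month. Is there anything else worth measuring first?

Kernel resistance changes with temperature, and it can give way before the fungus does. At 35°C, your best landrace could carry as much aflatoxin as a susceptible one. Agreement between two runs at 31°C cannot exclude this.

Before crossing, run all three at 31°C and 35°C together, changing nothing else. Use at least three replicates in each of two runs, with resistant, susceptible and killed-kernel controls at both temperatures. Measure spores as well as toxin.

Analyse the logged values for landrace, temperature and their interaction. For each landrace, take the higher of its two toxin means, and favour the one for which that number is smallest. If all become heavily contaminated, widen your search.

Your checks must differ at 31°C, but their convergence at 35°C may be real. Suspect host failure if heat increases toxin only in living kernels, and fungal suppression if even dead ones stay low.

Few genotypes underpin this warning, so yours may hold up. Those that do still need a separate test with a cut over the embryo, followed by field trials.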